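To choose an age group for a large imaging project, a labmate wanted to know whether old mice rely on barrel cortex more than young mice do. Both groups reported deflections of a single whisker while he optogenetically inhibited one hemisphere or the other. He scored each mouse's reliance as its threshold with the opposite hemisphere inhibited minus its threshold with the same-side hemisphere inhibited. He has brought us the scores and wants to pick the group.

The usual first move would be a t-test on those scores, but it could select a group for the wrong reason. Inhibition opposite the whisker can draw answers toward "no", and same-side inhibition can draw them toward "yes". His subtraction adds these effects together. An age difference might therefore reflect how easily choices are swayed, with no difference in sensory reliance.

Before committing, he should test both ages with contralateral, ipsilateral and simultaneous bilateral inhibition, including stimulus-free trials. Light per site should stay constant, and recordings should show similar suppression across conditions and ages. He should then fit logit P(yes) = b0 + b1 × amplitude for each mouse and condition.

Published findings do not all agree, so he needs to see, separately at each age, whether bilateral inhibition brings b0 and false alarms back to laser-off levels. If it does, the new score is laser-off b1 minus bilateral b1, and that is what he should compare between ages. The reliance it reveals may be much weaker, so he may need more mice to choose confidently.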